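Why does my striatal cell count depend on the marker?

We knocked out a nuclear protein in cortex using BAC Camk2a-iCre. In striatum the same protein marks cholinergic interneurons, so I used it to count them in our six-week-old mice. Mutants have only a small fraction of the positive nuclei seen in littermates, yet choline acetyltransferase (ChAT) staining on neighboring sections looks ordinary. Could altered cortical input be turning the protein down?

This pattern arises when interneurons delete the gene themselves and stay alive. Your Cre line, supposedly specific to projection neurons, also recombines in close to 80% of striatal cholinergic cells. Losing 80–90% of positive nuclei is therefore expected for a readily excised allele, with no cortical influence required. Documentation is limited, so confirm it by crossing to a lineage reporter and scoring the labeled share of ChAT neurons. One minus that share approximates the fraction of nuclei that should remain. For cell numbers, use ChAT density in matched sections.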